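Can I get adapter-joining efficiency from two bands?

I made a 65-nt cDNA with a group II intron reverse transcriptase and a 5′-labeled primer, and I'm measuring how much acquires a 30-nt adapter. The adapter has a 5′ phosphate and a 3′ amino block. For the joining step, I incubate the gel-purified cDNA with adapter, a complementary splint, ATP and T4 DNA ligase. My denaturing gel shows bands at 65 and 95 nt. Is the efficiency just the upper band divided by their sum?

Your joining step uses a ligase on purified cDNA, so yes, that ratio is the right one.

Band identity needs more care when a reverse transcriptase adds the adapter sequence by template switching. In that reaction, the enzyme can jump to the end or interior of another starting template despite a 3′ block, and free primer can initiate at template ends. Products of the expected size may then lack adapter, and sequencing is needed to find the share that has it.

You isolated the 65-nt cDNA before joining, leaving the reverse transcriptase, dNTPs and any longer cDNAs behind. Nothing in the ligation copies a template. The splint aligns the cDNA with the adapter, and the 30-nt shift reports their joining.

Take an unsaturated scan, subtract local background from both bands, and calculate 100 × upper / (upper + lower). Each molecule has a single label, so make no adjustment for size. Report the result as the percentage of purified cDNA ligated.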